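Template switching is meant to mark where RNA molecules begin. An enzyme copies each RNA to its end, then hops onto a tagging oligo. But the library can also acquire products containing the copying primer's sequence, possibly because the enzyme hops at that primer's free end too. Those artifacts behave like real tags.

The evidence there is thin, but the idea travels well. An enzyme acts on whatever it can, and some of the variety that we detect may be of our own making. Try that on a different problem.

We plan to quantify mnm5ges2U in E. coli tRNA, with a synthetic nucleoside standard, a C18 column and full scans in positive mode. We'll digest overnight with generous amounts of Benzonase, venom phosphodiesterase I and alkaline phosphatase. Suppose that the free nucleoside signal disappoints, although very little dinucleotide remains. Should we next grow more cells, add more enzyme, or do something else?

Notice that both suggestions assume that a catalyst given an odd substrate makes only what we ordered. If it makes something else, the expected signal shrinks while a stranger appears nearby. Our digestion mixture corresponds to the copying enzyme, and the stranger would be modified uridine that we fail to count.

That can happen with mnm5ges2U, as with mnm5s2U. Extensive digestion can yield a product 154 Da heavier, whose structure and mechanism remain unknown. The primer can be blocked with a bulky group, but we have no such protection here.

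So reopen the scans first. Extract m/z 594.2 ± 0.2 over the whole chromatogram, together with 440.221 and the dinucleotide at 746.247. Look for matching isotopes and base fragments, and run an enzyme-only blank. Then count all three forms, calling the total semiquantitative unless each has its own response factor.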